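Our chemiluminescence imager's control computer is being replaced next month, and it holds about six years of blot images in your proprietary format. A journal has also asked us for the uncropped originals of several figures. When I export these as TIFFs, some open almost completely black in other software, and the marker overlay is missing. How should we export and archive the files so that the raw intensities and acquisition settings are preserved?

Archive the native files as your masters, with an unscaled 16-bit TIFF of each channel alongside. The black TIFFs are probably fine, since blot signals often occupy little of the 16-bit range. Open one in Fiji and choose Auto under Brightness/Contrast, without clicking Apply. The marker is usually a separate white-light image that needs its own export.

1. Copy all native folders, and back up the database if the software uses one.
2. Export using the raw or analysis option (the name varies by software). Publication exports usually rescale intensities.
3. Save exposure time, binning and acquisition date as a report or spreadsheet, since TIFFs may drop them.
4. Compare pixel values between several originals and their exports.
5. Keep two copies in separate places, verified with checksums, plus the installer, licence details and camera calibration files.
6. Keep the old computer until the archive opens on the new one.

For the journal, export the exact exposures used in the figures now. Supply uncropped, labelled viewing copies with the marker merged in, plus the raw TIFFs if requested.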